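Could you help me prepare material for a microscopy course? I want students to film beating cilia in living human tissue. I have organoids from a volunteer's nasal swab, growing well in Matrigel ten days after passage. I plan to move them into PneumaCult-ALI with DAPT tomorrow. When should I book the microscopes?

Book two weeks ahead, and open the lumens first. Unlike lung organoids, nasal organoids mostly stay solid, probably leaving their inward-facing cilia no room, so switching directly can yield little beating.

Give four days of Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed halfway. Once lumens have enlarged, feed complete PneumaCult-ALI plus 10 µM DAPT every other day. Expect dense beating 6–10 days later.

Results vary between laboratories, so switch one well directly and compare the fraction of all organoids beating.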